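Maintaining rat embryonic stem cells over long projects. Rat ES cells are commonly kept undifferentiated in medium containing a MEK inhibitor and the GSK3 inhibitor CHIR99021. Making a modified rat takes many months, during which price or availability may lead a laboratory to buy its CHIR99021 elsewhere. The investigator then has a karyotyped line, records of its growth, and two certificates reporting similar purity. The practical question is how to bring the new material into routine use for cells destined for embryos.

Matching the concentration and watching the colonies is insufficient. CHIR99021 from a different source can double the proportion of aneuploid cells, or worse, in about three passages, with no obvious change in proliferation or death. Since aneuploidy reduces germline transmission, the chromosomes must be examined before the working stock meets the new product.

First, secure the stock by freezing it or maintaining it in the established inhibitor. Set aside enough of that inhibitor for a control, buying more if necessary.

Second, divide a single vial of karyotyped cells between two media that differ only in inhibitor source. Carry both through at least three passages of about 48 hours each. Where possible, repeat with another thaw or line.

Third, score G-banded metaphases on coded slides, noting which chromosomes are lost or gained. About 55 per culture give 80% power to detect a 25-point fall in euploidy, whereas twenty expose only gross damage.

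Fourth, calculate the fall, p_old − p_new, where p is the euploid fraction. With n metaphases per culture, its approximate 95% margin is

1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new].

Fifth, accept the product only if its culture meets the injection threshold and the fall plus its margin is below the largest tolerable loss. An inconclusive result calls for more metaphases. A failure calls for returning to the established source and to cells that were never exposed.

Finally, record supplier and lot with every karyotype, base clone numbers on the fresh measurement, and karyotype again before injection.

Related impurities may be responsible, but the mechanism is unproven. Liquid chromatography–mass spectrometry can reveal extra compounds, though it needs standards to quantify them and cannot replace karyotyping. The evidence is also narrow, leaving open how often suppliers differ and whether higher stated purity or lower doses protect cells. Each laboratory therefore needs its own result.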